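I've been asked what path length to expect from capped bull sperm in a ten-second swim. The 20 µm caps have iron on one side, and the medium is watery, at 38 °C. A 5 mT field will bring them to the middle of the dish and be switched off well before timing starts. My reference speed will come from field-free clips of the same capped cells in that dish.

Variation between bulls is the obvious objection, but these cells are their own reference.

I am transferring a speed between two recordings, with a restraint involved along the way. A beating tail can perform differently when its base is held. With these caps, a static steering field can add about 60% to speed at unchanged frequency, probably by limiting yaw and so altering the waveform. That would make my prediction too short for a guided swim.

But the gain lasts only while the field is applied, and speed falls back when it is removed. Our coils will be off for both the reference and the timed interval, so the head is held in the same way in each.

I'll multiply the reference path speed by ten seconds as it stands, and expect something like 200–300 µm of path.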